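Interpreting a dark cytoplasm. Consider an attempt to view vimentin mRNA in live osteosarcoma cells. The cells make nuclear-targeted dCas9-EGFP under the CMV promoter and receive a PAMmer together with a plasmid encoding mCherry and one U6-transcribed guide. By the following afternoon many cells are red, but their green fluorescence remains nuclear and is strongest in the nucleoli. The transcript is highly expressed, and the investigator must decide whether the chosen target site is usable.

Rejecting the site now would blame the spacer for what is probably a problem of supply. Nucleoli collect dCas9 that lacks guide, and a single cassette may load too little of the CMV-driven protein to reveal even an abundant message. Replacement spacers could all fail for the same reason.

The decisive change is to repeat the entire cassette, including U6 promoter, spacer, scaffold and terminator, three to six times on one plasmid. Join the repeats through unique Gibson linkers and maintain them in a recombination-deficient strain. Where feasible, also reduce the protein with a Tet-On line, starting near 1 µg/mL doxycycline 12 hours before transfection.

Image a day after delivering plasmid and PAMmer. For about 100 red cells per condition, calculate (mean cytoplasmic intensity − background)/(mean nuclear intensity − background). The value should exceed that of a non-targeting plasmid with equally many cassettes, and the signal should overlap smFISH. Support for this design rests on few transcripts, so check that the ratio climbs from one copy to three to six.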